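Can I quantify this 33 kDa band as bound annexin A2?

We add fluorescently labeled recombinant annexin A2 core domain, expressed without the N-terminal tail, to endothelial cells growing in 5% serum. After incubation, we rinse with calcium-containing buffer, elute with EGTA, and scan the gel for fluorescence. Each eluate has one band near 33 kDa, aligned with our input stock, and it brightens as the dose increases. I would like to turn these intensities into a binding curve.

**Best answer:** Full-length annexin A2 can be shortened to about 33 kDa by either plasmin or a chymotrypsin-like activity, probably from serum, because both cut near its N-terminus. Keeping it intact on cultured endothelium can therefore require chymostatin plus α2-antiplasmin. Your construct, however, was made without that tail and comes off the cells at the size it went on. The band is simply your protein, so you need neither inhibitor. Convert fluorescence to amount using dilutions of the stock, subtract background from cell-free wells, and plot binding per cell against dose.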